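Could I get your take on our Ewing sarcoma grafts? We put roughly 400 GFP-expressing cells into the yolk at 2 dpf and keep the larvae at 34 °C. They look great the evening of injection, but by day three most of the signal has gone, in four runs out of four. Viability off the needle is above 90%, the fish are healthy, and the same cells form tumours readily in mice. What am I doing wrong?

Probably nothing in your technique, but I'd change the site. The yolk offers little matrix or blood supply, and Ewing sarcoma cells can nearly vanish there yet grow in the perivitelline space. Four consistent losses with viable cells suggest an environmental cause. Yolk results differ between labs, so confirm this with your own line.

1. The yolk is the likeliest problem. Put the same 400 cells into the perivitelline space, or try 100 to 200 in the hindbrain ventricle.
2. Your line may struggle at 34 °C. Grow plates at 34 and 37 °C for three days, comparing counts and GFP brightness. If the cooler cells suffer, try the larvae at 35 to 35.5 °C, with uninjected controls to check tolerance.
3. Macrophages and neutrophils may be clearing the graft. If it also disappears from better sites, compare a tolerated dose of dexamethasone with vehicle. Its effects are broad, so to identify the cells responsible, suppress myeloid cells with a pu.1 morpholino or deplete macrophages with clodronate liposomes.

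Next run, split one prep between yolk and perivitelline space, about 30 larvae each, and set up the temperature plates alongside. Image the same fish daily through your intended endpoint, because early growth doesn't rule out a later drop. Fix a few at 24 hours for cleaved caspase-3 and a human-specific marker, since by day three there will be little left to examine. This also shows whether cells are dying or merely dimming.

If neither site holds, try injecting in cold, diluted Matrigel. For drug testing, a 48-hour endpoint may suffice, provided control grafts are still stable then.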